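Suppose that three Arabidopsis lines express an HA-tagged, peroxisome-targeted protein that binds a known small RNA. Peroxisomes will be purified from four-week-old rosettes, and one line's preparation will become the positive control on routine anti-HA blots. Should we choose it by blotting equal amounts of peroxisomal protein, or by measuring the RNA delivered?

The blot measures a standing amount, which reflects loss as well as arrival. Macrophage counts in a mouse's abdomen can likewise be normal despite impaired movement, possibly because entry and exit both slow. An HA-tagged fusion can deliver RNA efficiently yet barely show in peroxisomes, perhaps through degradation or export.

That misleads only when amount is taken to mean traffic. A positive control simply has to contain detectable tag, and a line that imports well but retains little is useless for the purpose.

Choose by the blot. Load equal peroxisomal protein from each line, at the amount used routinely, and take the preparation with the clearest band. If none gives one, none is a suitable control.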